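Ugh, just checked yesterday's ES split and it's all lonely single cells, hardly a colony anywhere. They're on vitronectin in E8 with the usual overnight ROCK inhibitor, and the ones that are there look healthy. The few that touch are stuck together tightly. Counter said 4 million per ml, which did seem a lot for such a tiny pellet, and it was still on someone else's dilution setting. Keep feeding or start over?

Keep feeding. It sounds as though the dilution setting inflated your count and you simply seeded too few. Healthy cells that stick tightly when they meet are reassuring, and a single-cell split often has few real colonies after one day anyway.

1. Work out what you actually plated. Multiply the reported count by your true dilution factor and divide by the one on the counter. If it was set to 10 and yours was 2, for example, you had 0.8 million per ml and seeded a fifth of what you intended.
2. Feed with fresh E8 today. If they're nearly all isolated, keep the ROCK inhibitor (10 µM if it's Y-27632) for another 24 hours, since lone cells are the most likely to die when it comes off. Withdraw it once most are in little groups. They'll look spiky until then, which is normal.
3. Mark two or three fields and photograph them daily. You want pairs and fours over the next day or two, and obvious small colonies by day 4 or 5.
4. Feed daily and expect to run a few days late, roughly one day for each halving of the seeding density. Split when the colonies are a good size, usually by day 7 to 10, even if the well is mostly empty, because oversized colonies start to differentiate. Use 0.5 mM EDTA and a low ratio, such as 1:2 or 1:3.

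Start over if they haven't multiplied by day 3 or 4, or if most colonies look differentiated. I'd also replate if this was for an experiment that needs a set density. If only a handful of colonies come through, go back to a sister well or frozen vial for your stock, since a severe bottleneck can favour abnormal clones.

If the corrected count turns out to be about right, suspect poor attachment or survival instead. Use freshly coated vitronectin and a new inhibitor aliquot next time, and check the counter against a haemocytometer.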